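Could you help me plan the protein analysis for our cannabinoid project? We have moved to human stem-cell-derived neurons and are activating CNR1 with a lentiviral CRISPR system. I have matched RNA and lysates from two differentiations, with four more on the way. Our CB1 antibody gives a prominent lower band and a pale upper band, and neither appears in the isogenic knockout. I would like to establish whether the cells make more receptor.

Use your first two differentiations to learn which band responds, because the knockout cannot answer that. In mouse neurons probed with the Immunogenes antibody, activation can leave the prominent ~33 kDa band untouched while increasing the pale ~45 kDa band about two- to fivefold. The strongest band would then suggest failure, and the total would understate the effect. That pattern rests on limited evidence, and other labs' results are mixed, so it needs testing in your human cells.

1. Dilute the lysates serially and find a linear exposure for each band.
2. Correct each band for background and loading, then express it relative to its own mean in controls.
3. Record which band or bands respond, and fix your primary readout before the next samples arrive.
4. Test that readout in the four new differentiations, reporting both bands by apparent mass.
5. Check that mRNA moves in the same direction, without expecting the same size of change.
6. Corroborate the increase with another antibody or an assay of the response to a CB1 agonist.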